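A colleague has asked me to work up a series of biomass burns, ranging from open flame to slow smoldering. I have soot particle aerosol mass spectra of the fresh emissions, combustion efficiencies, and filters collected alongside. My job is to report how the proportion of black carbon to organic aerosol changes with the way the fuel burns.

Most people would start by totaling every carbon cluster, or just the first five. I can't trust either total for smoldering fuel. Ions from C₅⁺ upward, with C₅⁺ foremost, may be around 90% of that signal, likely because the laser chars organics.

I'll keep only C₁⁺ through C₄⁺ throughout, divide their nitrate-equivalent sum by collection efficiency and a matching four-ion relative ionization efficiency, and take the ratio to concurrent laser-on organics. Since this choice has had little validation, I'll see whether thermal-optical carbon on our filters supports it.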